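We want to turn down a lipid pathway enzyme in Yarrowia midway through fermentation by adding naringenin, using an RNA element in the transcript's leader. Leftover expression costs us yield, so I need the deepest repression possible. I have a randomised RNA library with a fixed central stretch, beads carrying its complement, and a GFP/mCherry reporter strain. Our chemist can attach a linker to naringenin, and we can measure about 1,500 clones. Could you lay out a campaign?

Your beads suit Capture-SELEX, which efficiently enriches RNAs that let go when ligand changes their shape. However, aptamers that fold the fixed docking stretch into their own structure wash away beforehand, and these can include your best repressor. Column selection can keep them.

1. Confirm that the linker leaves naringenin's likely binding groups exposed, then divide the library into separate capture and column arms.
2. Do about seven capture rounds, with five-minute elutions in roughly 100 µM ligand. Stop after elution clearly rises for two rounds, because one sequence can take over.
3. Do about ten column rounds. Preclear on blank resin, bind to naringenin resin, wash with twelve column volumes and elute with roughly 500 µM free ligand. Once enrichment appears, wash more, and counter-select if nonspecific retention climbs. Freeze every round, since reducing the eluting concentration can lose good switches.
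4. Guided by your enrichment curves, clone around capture rounds five and seven and column rounds six, eight and ten into the GFP 5′ UTR. Presort for expression without ligand.
5. Measure about 100 clones per pool. Fold repression is GFP/mCherry without ligand divided by GFP/mCherry with it.
6. When capture hits start repeating, give all remaining capacity to the late column pools, even if they look inactive. This matters most, because columns do not reward switching and any winner will probably be rare. A 95% chance of finding a hit at frequency f takes about 3/f clones, so your remaining 1,000 reach roughly 0.3%. Reject nothing for low medians or read counts.
7. Retransform outliers and check dose response and specificity. Test whether column hits hybridise to the capture oligonucleotide, which shows whether capture could have found them.
8. Vary each winner's closing stem in length and stability, which can improve repression without tighter binding.

Evidence on how often columns supply the winner is thin, so let your own clones decide between the arms.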